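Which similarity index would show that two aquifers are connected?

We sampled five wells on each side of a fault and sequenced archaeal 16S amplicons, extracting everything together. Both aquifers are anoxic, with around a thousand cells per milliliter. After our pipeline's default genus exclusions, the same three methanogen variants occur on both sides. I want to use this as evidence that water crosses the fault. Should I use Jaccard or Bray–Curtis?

Either index will count those variants as shared even if they came from your extraction, so settle their origin first. With so few cells, DNA introduced into one batch can make unrelated waters look alike. Methanogens are among the organisms that appear in blanks, and default exclusion lists miss them because their sources mostly surveyed bacteria. Anoxic water makes them plausible without showing that they were there.

Sequence that batch's extraction blanks, no-template reactions, and field and service water controls using your archaeal primers, even if you see no product. Results from bacteria-specific primers will not answer this. Look for the three exact variants in the unfiltered data, comparing read counts and prevalence. If a blank has them, check whether heavily positive samples could have seeded it. Confirm with SourceTracker and separate extractions for each aquifer.

Then calculate similarity from the probable residents, meaning variants that recur in wells and are absent from controls. If you have no controls, testing the same reagent lots helps somewhat, but the overlap remains unresolved and should not carry your argument about the fault.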